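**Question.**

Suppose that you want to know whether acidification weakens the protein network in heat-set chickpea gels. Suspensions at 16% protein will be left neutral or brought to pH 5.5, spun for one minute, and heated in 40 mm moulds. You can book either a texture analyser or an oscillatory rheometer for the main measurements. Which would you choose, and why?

**Model answer.** One instrument's score depends heavily on a second trait that the treatment may change, and such differences get misattributed. Similarly, a brain image smoothing method can score as more accurate merely because it averages less.

Here compression hardness also registers voids, so acid could be wrongly blamed for a weaker network. In related pulses, acid can form a weak gel that retains air after brief spinning. Heat coarsens the bubbles, whereas pressure shrinks them. For chickpea this is a suspicion to check.

I would book the rheometer, compare storage moduli at 1 rad/s within the linear range, and photograph cut sections. Mild acidification tends to stiffen related pulse gels and can harden them, so softening may not appear, but any softness accompanied by larger voids and an unchanged or higher modulus would suggest defects.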